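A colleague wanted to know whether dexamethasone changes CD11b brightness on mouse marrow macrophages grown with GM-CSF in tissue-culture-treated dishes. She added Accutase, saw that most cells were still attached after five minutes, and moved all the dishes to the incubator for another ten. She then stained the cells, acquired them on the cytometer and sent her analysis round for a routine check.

The move to the incubator is what matters here. Warm Accutase can lower CD11b staining, probably through proteolysis, and the two groups may lose different amounts despite identical handling. She should repeat the harvest with ten minutes entirely at room temperature, collect into cold medium with 10% serum, then gently scrape and pool whatever remains attached. Stuck cells are no reason to add heat or time. Because the size of the loss is poorly established, she should also compare live-cell intensities with parallel dishes scraped after 15 minutes in EDTA on ice.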